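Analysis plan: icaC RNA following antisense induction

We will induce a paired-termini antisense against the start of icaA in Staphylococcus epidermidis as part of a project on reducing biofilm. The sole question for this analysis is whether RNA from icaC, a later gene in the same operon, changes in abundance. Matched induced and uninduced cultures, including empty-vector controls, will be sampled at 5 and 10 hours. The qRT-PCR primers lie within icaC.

Standard relative quantification is appropriate. Primer location becomes a concern when a distant amplicon is used to decide whether an antisense works, because signal can collapse at the binding site yet persist beyond it. That behaviour varies between laboratories and would need a local check at both positions. Our question concerns icaC RNA itself, so the amplicon already lies in the region of interest.

We will reverse-transcribe equal amounts of DNase-treated RNA, include controls lacking template or reverse transcriptase, and verify primer efficiency and reference-gene stability. For each culture, ΔCt will be icaC Ct minus reference Ct. Subtracting the matched uninduced value from the induced value will give ΔΔCt.

At each time, we will calculate the mean ΔΔCt and its confidence interval across biological replicates, then convert these to fold change with 2^(−ΔΔCt). Empty-vector cultures will be analysed identically to reveal any effect of inducer alone.

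Conclusions will cover icaC RNA abundance only, with no inference about whether icaA was silenced. We will proceed with the existing icaC primers.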